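## Electroporation misses the sphere-forming cells

GFAP-positive B1 stem cells contact the lateral ventricle, so electroporating a GFAP-Cre plasmid seems a natural way to obtain labeled neurospheres. In adult mice, however, it essentially misses the sphere-forming lineage. Switching to a Nestin or CAG promoter does not help, nor does an eight-week chase.

Unlabeled spheres grow in normal numbers, while labeled cells form only transient clusters of at most 5-10 cells. Passaging, FGF2 and LIF do not rescue them. The labeled population does make a few olfactory bulb neurons in vivo, so labeled neurons are unsafe evidence that you have reached sphere-forming cells.

## What to do

Use tamoxifen-induced GFAP-CreERT2, which gives full-sized labeled spheres, although the fraction labeled is unknown.

1. Cross hGFAP-CreERT2 mice with a Rosa26-stop-Tomato reporter.
2. Give two tamoxifen gavages in 9:1 corn oil:ethanol. A dose of 750 mg/kg works but is unusually high, so start from your approved dose for the line.
3. After seven days, dissociate the ventricle wall and culture with 20 ng/ml EGF, feeding weekly with EGF and 2% B27.
4. Score full-sized spheres separately from small clusters. Passaging at two weeks is a workable way to expose transient colonies.

Tamoxifen labels GFAP-positive cells throughout the niche, so you lose specificity for ventricle-contacting cells.

## Why it happens

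The delivery route selects the cells. Electroporated GFAP-driven plasmids mainly label quiescent cells at the ventricular surface, mostly non-B1 by morphology, that do not form spheres. Why electroporation misses sphere-forming stem cells is unknown. The labeled neurons could come from a separate lineage or from a few conventional stem cells, and tamoxifen induction works either way.

## Checking a different setup

If your system differs, electroporate about three GFAP-CreERT2 reporter mice, give tamoxifen to three others, and culture their tissue after one week. Switch methods if only tamoxifen gives full-sized labeled spheres.

## Where this applies

The failure occurs in the striatal ventricle wall of young adult male Rosa26 EYFP or Tomato reporter mice, using five 200 V pulses with 7-mm electrodes. Other settings, other walls, females, neonates, viral delivery and sphere assays after longer chases are untested, so assume neither success nor failure there. Electroporation remains valid for labeling and manipulating ventricle-contacting cells.

For labeled neurospheres from the adult mouse lateral ventricle, use tamoxifen-induced GFAP-CreERT2 by default.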